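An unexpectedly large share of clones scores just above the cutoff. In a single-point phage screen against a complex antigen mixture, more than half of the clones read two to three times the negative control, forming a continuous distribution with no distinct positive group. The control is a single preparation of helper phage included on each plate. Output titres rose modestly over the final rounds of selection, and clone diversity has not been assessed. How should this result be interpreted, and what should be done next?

This is most likely background, with the cutoff set too low. One helper phage preparation matches neither the titre nor the culture conditions of the clones, so differences in yield and stickiness can produce this continuum. Many weak binders remain possible, but modestly rising outputs do not establish that.

1. Retest about 24 clones spanning the range on antigen and blocker alone, alongside several irrelevant or unselected clones grown in the same plate.
2. Sequence the same clones. Repeats suggest enrichment, while frequent truncations suggest growth advantage.
3. Titrate those that prefer antigen at matched phage concentrations, and rescreen the rest with the new controls if any hold up.

If none do, test each round's polyclonal phage and reselect from an early round with depletion, a different blocker and harder washing.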